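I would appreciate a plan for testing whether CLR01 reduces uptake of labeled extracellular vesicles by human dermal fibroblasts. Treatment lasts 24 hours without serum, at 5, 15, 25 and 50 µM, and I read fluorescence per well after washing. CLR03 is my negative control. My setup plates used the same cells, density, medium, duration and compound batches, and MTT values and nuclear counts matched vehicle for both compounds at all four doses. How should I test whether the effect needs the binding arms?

Run CLR03 alongside CLR01 at all four concentrations. The control needs a lower ceiling when it injures cells at doses where CLR01 does not, as can happen in serum-free fibroblasts above about 16.7 µM. Cell loss then drags down the control signal and obscures specificity. Your setup plates show that both compounds are tolerated throughout your range under your exact conditions, so full matching is appropriate.

1. Set up nine conditions, consisting of vehicle and four doses of each compound. Use at least three wells per condition, spread across the plate, with equal vehicle content.
2. Add wells without labeled vesicles for each condition, so that you can subtract background from cells and compounds.
3. Keep the batches, seeding density, serum-free medium and 24-hour exposure that you already used. Give all uptake wells the same amount of one vesicle preparation.
4. Wash the wells identically and read fluorescence. Count nuclei afterward as a routine check on seeding and washing.
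5. Subtract background, and divide each value by the plate's corrected vehicle mean. Plot both dose curves.
6. At each dose, divide the CLR01 value by the CLR03 value. One minus this ratio is the fractional inhibition relative to the control, and it is as usable at 50 µM as at 5 µM.
7. Repeat on at least three separate days. Calculate confidence intervals with days as the independent replicates, and adjust for multiple comparisons if you test each dose separately.

If CLR01 lowers the signal while CLR03 stays near vehicle, you have support for dependence on the binding arms at that dose. If both lower it equally with cell numbers intact, the effect probably does not require the arms. You need a new viability titration only if you change cells, culture conditions, exposure time or batches.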